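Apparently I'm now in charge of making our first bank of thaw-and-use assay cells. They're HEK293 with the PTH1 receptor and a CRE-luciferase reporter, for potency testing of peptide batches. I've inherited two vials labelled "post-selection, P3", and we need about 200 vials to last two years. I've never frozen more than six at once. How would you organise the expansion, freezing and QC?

I'd make a small master bank first, then produce all the assay vials in one batch from it. Allow about eight weeks including QC.

Thaw one vial and keep the other as insurance. Restore both selection antibiotics once the cells recover, confirm a good PTH(1-34) response, and freeze 15 to 20 master vials at 3 million cells each. Check mycoplasma and STR identity now. "Post-selection" probably means a pool, which can drift, so keep passages low and clone only if the response is weak or fading.

Next, rehearse with ten vials, comparing thawed against cultured cells to settle seeding density and recovery time. Start at 30,000 cells per well in 96-well plates, with overnight recovery and four to five hours of stimulation. Five million cells per vial then comfortably covers one plate.

I'd make 240 vials to allow for QC and repeats, which means 1.2 billion cells. That is roughly 60 to 70 T175s or two ten-layer stacks at 80% confluence. Grow an ordinary flask alongside stacks to judge confluence, and omit antibiotics for the final passage. Pool the whole harvest, count it, and freeze 1 ml aliquots in cold medium with 20% serum and 10% DMSO.

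The main hazard at this scale is time in DMSO. Label everything beforehand, recruit two helpers, and use a repeating pipette. Resuspend about 60 vials' worth at a time, mixing often, and start each lot cooling within 15 to 20 minutes. Use a controlled-rate freezer at 1°C per minute, or borrow enough freezing containers for the −80°C. Transfer to vapour-phase nitrogen by the next day, ideally in two tanks.

For QC, thaw early, middle and late vials from the fill. Check sterility and mycoplasma, and run reference curves on three days. Reasonable starting limits are viability above 85%, Z′ above 0.5 and EC50 within twofold of cultured cells. Report potency relative to a reference peptide on every plate, and reserve ten vials for bridging to the next bank.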